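A treatment chosen to stop one process often disturbs a connected one, and the result carries no record of which mattered. Botanists repeatedly dose Arabidopsis buds with potassium iodide to remove hydrogen peroxide. For unknown reasons, the signal from another oxidant, superoxide, rises in the petals. Misshapen cells could reflect either change.

Vascular researchers disable sensory nerves with capsaicin to learn how much they help to widen blood vessels. The treatment can also cut the vessel lining's output of nitric oxide, which widens them too, making the nerves seem more influential than they are. The chemistry differs, but both experiments alter two things and name one.

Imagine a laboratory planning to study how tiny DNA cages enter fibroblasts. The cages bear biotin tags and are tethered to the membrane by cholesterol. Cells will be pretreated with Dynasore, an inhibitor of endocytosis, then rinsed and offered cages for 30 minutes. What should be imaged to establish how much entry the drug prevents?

Once more, one intervention precedes an outcome with several inputs, and could be credited with the wrong one. Entry is the intended target, like peroxide or the nerves. Tethering is the bystander and, like nitric oxide, it supports the outcome. Weakening it would make the entry block look stronger than it is.

Endothelial cells pretreated with such inhibitors both bind and swallow fewer DNA nanospheres, even with artificial tethers. The binding loss is unexplained and the evidence narrow, so fibroblasts need their own check. Prepare for both signals to drop. On fixed cells, saturate the outside cages with fluorescent streptavidin, which grips biotin, then open the membranes and stain with a second colour. Do the same for solvent-treated cells given a range of cage doses. Count as blocked entry only the shortfall relative to controls carrying equally many cages outside.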